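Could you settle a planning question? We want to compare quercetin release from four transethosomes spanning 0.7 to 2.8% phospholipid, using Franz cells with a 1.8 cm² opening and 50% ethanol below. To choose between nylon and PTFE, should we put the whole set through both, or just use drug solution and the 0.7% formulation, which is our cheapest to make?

Your shortcut assumes that a material touching every sample treats them all alike. But where there is much surface and little liquid, weak attractions add up, and the holder starts shaping the measurement. The dye indocyanine green, for instance, can give a different spectrum in fine tubing than in a cuvette, probably because it accumulates on the wall.

Your pores are the fine tubing, and the vesicles may be what accumulates. Nylon and PTFE can agree on quercetin solution and on lean transethosomes, yet differ about threefold near your highest lipid level, with nylon the slower. The shortcut could approve nylon and leave you with a reversed ranking.

Run the whole set, and on no account omit the 2.8%. Use matched pores, an hour's presoak in receptor medium and about six replicates over eight hours. Compare rate and lag, and assay each used membrane after cutting it up and sonicating it for 15 minutes in ethanol. Don't reward a big difference between solution and vesicles, which the membrane can manufacture. Choose the one that holds little drug and gives short lags for all four.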